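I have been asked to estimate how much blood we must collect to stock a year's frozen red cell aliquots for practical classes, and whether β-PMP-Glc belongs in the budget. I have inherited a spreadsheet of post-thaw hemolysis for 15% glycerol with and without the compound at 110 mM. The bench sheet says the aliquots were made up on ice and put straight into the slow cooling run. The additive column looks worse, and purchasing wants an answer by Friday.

Ordinarily I would divide the cells needed by the fraction recovered, but these recoveries probably build a handling penalty into the order. Without warm contact, this additive costs around 10–20 percentage points against glycerol alone. Given 5–10 minutes at room temperature, it should gain about that much. Support for that window is limited, so I will freeze fresh aliquots after 10 minutes warm or on ice, each with glycerol controls, and budget from those yields. I cannot economize by assuming half the dose gives half the gain, because 55 mM can also hurt.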